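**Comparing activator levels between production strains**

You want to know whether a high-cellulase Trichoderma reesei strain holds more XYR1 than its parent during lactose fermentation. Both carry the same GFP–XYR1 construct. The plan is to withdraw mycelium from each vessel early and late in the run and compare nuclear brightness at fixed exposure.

A brighter strain might simply hold more detached GFP. This fusion fragments in non-denaturing extracts of sophorose-induced germlings, which is reason to test your mycelium too. Blot each imaged sample with anti-GFP, running your ordinary extract next to a portion lysed at once in hot SDS, since extraction alone could produce fragments. Compare the strains by microscopy if the SDS lanes show mainly whole fusion at both times. If fragments stay prominent there, describe the pictures as GFP signal and compare whole-cell XYR1 using the full-length SDS band.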